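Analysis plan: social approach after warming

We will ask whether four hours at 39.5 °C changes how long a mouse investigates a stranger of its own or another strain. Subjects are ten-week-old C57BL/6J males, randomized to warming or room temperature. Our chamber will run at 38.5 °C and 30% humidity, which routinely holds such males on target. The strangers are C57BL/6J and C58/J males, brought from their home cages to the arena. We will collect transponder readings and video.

We will use the established 38.5 °C setting.

A chamber setting needs recalibrating when a different strain is to be heated, because strains settle at different distances above the air temperature. C58/J needs air about 5 °C cooler than C57BL/6J and would overheat at our setting. Here, however, the C58/J mice serve only as social partners and never enter the chamber. Every heated animal matches the strain, sex and age for which the setting already works, and the equipment and humidity are unchanged. No pilot at a lower temperature is needed.

We will read transponders every five minutes until stable and every twenty thereafter, with our usual welfare limits. Both subject groups will receive 0.5 ml of saline at zero, two and four hours. Cooling will pass through 32 °C, 28 °C, 23 °C and room temperature, for twenty minutes each.

Testing will begin once temperature and grooming have returned to baseline. Investigation time will be modelled on treatment, partner strain and their interaction, with subject as a random effect.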